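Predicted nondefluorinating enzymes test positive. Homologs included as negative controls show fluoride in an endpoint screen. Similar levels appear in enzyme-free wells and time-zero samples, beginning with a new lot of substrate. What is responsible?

The new substrate lot almost certainly contains free fluoride. Signal without enzyme rules out the homologs, and its presence at time zero points to contamination rather than hydrolysis during incubation.

Confirm this by measuring fresh dilutions of both lots, plus buffer alone, with a fluoride electrode or ion chromatography. Fluoride should rise in proportion to the new lot's concentration. If it does not, test the working stock used in the screen, then check for an impurity interfering with your detection reagent.

Replace the lot and repeat the affected plates. If you must use it, lower the substrate concentration, subtract matched enzyme-free blanks, and score only fluoride that increases over time. Test future lots on arrival, since just 1% free fluoride in 10 mM substrate gives a 100 µM background.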